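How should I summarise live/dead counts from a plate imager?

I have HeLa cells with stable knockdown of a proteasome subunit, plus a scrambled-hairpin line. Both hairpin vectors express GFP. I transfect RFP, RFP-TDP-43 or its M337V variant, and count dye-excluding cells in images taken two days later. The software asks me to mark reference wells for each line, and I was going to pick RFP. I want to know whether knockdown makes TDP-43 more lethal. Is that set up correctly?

**Accepted answer:** Mark wells given transfection reagent without DNA, adding them for both lines if necessary. With weakened proteasomes, even RFP may kill cells. Setting RFP to 100% would erase that loss and make the knockdown look tougher than it is.

Calculate V = live cells / total cells, then V(construct) / V(reagent only) for all three constructs within each line. Score red cells in transfected wells and all cells in reagent wells, then check that scoring all cells everywhere supports the same conclusion. Compare the raw reagent values too.

If RFP stays near one in both lines, your original reference is fine. If it drops, retain the reagent reference and show the RFP and wild-type TDP-43 values beside the mutant. Since mutant/reagent = (mutant/RFP) × (RFP/reagent), you can see how much of the loss RFP already accounts for. Attributing anything to M337V still requires a difference from wild-type TDP-43.

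The evidence for this comes from one fibroblast knockout, so test it in your actual hairpin lines. Parental cells lack the GFP vector and may behave differently.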